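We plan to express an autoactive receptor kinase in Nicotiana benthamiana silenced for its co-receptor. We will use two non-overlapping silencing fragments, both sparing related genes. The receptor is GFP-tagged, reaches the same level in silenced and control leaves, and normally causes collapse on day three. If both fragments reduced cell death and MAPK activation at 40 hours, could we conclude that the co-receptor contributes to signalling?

Most reviewers would ask about off-target silencing, which agreement between your two specific fragments would answer. A subtler issue is that taking away a whole protein withdraws all its services, so the one under study can be blamed for the loss of another. Silencing BAK1, for instance, lowers the amount of SOBIR1, even though kinase-dead SOBIR1 accumulates well, and weaker responses may then merely reflect scarcer receptor.

That explanation requires receptor abundance to fall, and yours holds steady. You would be seeing less output from the same amount of receptor. Run the silencing comparison as planned, and if both readouts drop, conclude that the co-receptor is needed for full signalling.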